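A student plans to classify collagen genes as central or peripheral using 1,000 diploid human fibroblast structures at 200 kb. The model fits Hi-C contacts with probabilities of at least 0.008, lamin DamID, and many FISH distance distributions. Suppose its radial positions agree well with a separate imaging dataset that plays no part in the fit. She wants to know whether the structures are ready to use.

Question 1. When would stopping at 0.008 be a reason to rebuild?

It would be a concern if Hi-C alone had to supply nuclear positions. In populations of this size and resolution made from simulated fibroblast contacts, rare interchromosomal pairs are collectively necessary, and 0.008 excludes too many. One would then descend in stages to about 0.002 and, for an experimental map, test both cutoffs against unfitted data.

Question 2. What makes her case different?

DamID and FISH also constrain her structures, and in simulations those extra restraints reduce the harm of a higher cutoff. Most importantly, her radial positions match imaging that the model never saw. Satisfying the fitted restraints would not have demonstrated correct placement, but this agreement tests the very quantity she needs.

Question 3. What should she do next?

The combined restraints already deliver the required positions, so there is no call to rebuild. She should keep 0.008, average each collagen gene's radial position over both copies and all structures, and classify the genes as planned.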